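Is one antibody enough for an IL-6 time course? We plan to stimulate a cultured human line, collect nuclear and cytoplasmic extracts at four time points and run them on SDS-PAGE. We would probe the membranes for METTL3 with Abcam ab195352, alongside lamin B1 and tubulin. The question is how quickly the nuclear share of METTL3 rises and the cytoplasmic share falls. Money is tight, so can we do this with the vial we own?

Yes, that vial will do the job. The time to avoid ab195352 is when you want to locate METTL3 by immunofluorescence. In fixed cultured cells it leaves the cytoplasmic pool mostly unstained, so microscopy calls for Proteintech 15073-1-AP. You are separating the compartments first and reading them on western blots, where ab195352 detects METTL3 from both. A weakening cytoplasmic band can therefore be read in the ordinary way.

Take the normal care with fractionation. Use lamin B1 to look for nuclear carryover and tubulin to look for cytoplasm in your nuclear preparation. Keep exposures in the linear range, and record what proportion of each extract goes into its lane. Scale each band back to the whole extract, then divide the nuclear amount by the sum of the nuclear and cytoplasmic amounts. Plot that share against time for stimulated and unstimulated cells, using independent replicates.

There is no reason to buy a second antibody for this measurement. Run the time course with ab195352.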